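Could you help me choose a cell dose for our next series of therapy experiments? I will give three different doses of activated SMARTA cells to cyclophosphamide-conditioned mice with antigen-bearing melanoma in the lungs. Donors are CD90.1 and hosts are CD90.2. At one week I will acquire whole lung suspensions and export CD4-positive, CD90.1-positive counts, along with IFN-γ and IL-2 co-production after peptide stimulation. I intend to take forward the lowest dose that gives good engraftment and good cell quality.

Change the exported population before ranking the doses. By one week, much of the donor population in these lungs is CD4-negative, and those cells are less often cytokine co-producers. Your export would understate engraftment and flatter quality. You cannot assume that the error is equal across doses, so the ranking could be affected too.

1. Document the purity and CD4 expression of the cells you inject, and leave the harvested suspensions unenriched.
2. Count every live CD90.1-positive cell, using an untransferred mouse to set the threshold.
3. Within that population, measure the CD4-positive and CD4-negative shares in each mouse's unstimulated sample. Run splenocytes with and without your enzymes to see whether digestion reduces CD4 staining.
4. Verify that the negative cells have TCRβ, respond to peptide and carry no CD8 or non-T-lineage markers.
5. Tabulate numbers and co-production for the whole population and each part.

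Do not score the negative cells as either useless or protective, since their role in tumour control is not established. Choose the dose from the all-donor figures, with the subset results alongside.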